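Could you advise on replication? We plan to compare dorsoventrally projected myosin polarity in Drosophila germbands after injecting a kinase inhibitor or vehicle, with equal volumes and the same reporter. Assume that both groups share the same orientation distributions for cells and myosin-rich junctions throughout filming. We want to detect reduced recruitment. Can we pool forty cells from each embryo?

Injection damage is the obvious concern, but your vehicle group controls for it.

Your score also depends on geometry, and such scores flatter whichever group has more favourable geometry. A tissue pull can turn myosin-rich junctions towards the axis and mimic recruitment. Evidence from different labs is mixed, so where orientations differ, check unprojected amplitude and its rate of change, with alignment analysed separately.

However, the bias needs a difference in alignment, and your distributions match. Projection discounts both groups equally, so keep it. Synchronise movies to extension onset, average the forty cells within each embryo, and compare those means over time. Your sample size is the number of embryos.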